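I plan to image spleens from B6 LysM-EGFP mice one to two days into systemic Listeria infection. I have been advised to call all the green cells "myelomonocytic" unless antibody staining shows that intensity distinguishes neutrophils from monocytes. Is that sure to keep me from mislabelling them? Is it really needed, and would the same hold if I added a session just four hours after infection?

Yes, it avoids the wrong labels, and yes, you need it. Neutrophils are the brighter subset at rest, but in these spleens established infection leaves them indistinguishable from monocytes by EGFP. The collective name is correct for either cell. Its cost is that you cannot say how much each contributes.

Four hours is a different matter, because nobody has pinned down when the overlap begins. You can settle it for your experiment with around three mice at that time and dose, plus three uninfected ones. Stain splenocytes with a viability dye and antibodies to CD11b, Ly6C and Ly6G. Pick 1A8 for the last, as RB6-8C5 recognises monocytes too. Identify each population from those stains, then superimpose their EGFP histograms, keeping detector settings constant and below saturation. If the peaks are distinct in both groups, set a four-hour threshold and validate it in your images.

Use "myelomonocytic" for your main experiment, and keep that name for the early session until it passes this test.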